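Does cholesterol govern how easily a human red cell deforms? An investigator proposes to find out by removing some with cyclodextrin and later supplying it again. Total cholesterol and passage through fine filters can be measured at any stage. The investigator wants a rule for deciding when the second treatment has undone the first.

A cholesterol reading arises by summing over the whole membrane, so C = rim domains + central domains + the remainder. A filtration reading, F, arises from intact cells bending through pores. Many distributions give the same C, and the sum ignores other lipids, so restoring C need not restore F.

The two do come apart. Add-back can return all the cholesterol while the cholesterol-enriched rim domains stay missing and passage through 1.2 µm pores stays poor. The rule therefore needs two conditions, each met within measurement error:

C(repleted) / C(untreated) = 1 and F(repleted) / F(untreated) = 1.

To apply it, measure both quantities in four portions of one fresh sample. An untreated portion sets the baseline, a depleted one shows the loss, and a repleted one tests the reversal. The fourth receives a cyclodextrin–cholesterol mixture that holds C steady, so a low F there implicates the reagent or handling.

With that control normal, declare a rescue if both conditions hold. If only the first holds, report restored content without restored filterability, and keep cholesterol under consideration.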